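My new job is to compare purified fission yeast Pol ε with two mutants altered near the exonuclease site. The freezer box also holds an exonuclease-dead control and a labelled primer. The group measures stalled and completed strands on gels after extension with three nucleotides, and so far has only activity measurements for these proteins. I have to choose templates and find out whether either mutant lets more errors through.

Read-through reports on proofreading only where the normal enzyme removes the wrong base before extending it. Human Pol ε shows how that can fail. Given 200 µM dNTPs without dGTP, it readily crosses template C, largely by inserting A, and looks much like its exonuclease-dead counterpart. Ordering just a C template could thus make my mutants seem harmless.

I cannot assume that the yeast protein behaves alike, and even the human findings are not consistent across labs. I will order four templates, each with one unique test base, and compare wild type with the dead control on all of them. A, G and T are my leading candidates.

Each reaction will lack the matching nucleotide and contain the rest at 200 µM, because low concentrations may conceal the difference. I will balance the enzymes by four-dNTP activity and use 300-fold excess DNA to discourage rebinding. From samples taken over four minutes, I will work out 100 × completed / (completed + stalled), ignoring unused primer and averaging only stable values. I will judge the mutants on templates that clearly separate the controls.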